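A faint red halo can surround root cells engineered to make the fluorescent protein mCherry. It looks like weak gene activity next door. In fact, some protein meant for an internal compartment remains free and slips into adjoining cells, which glow without making it.

Biochemists meet something similar when they enclose genes in separate fatty bubbles, where a working enzyme supplies an ingredient for copying its own gene. Defective genes in nearby bubbles get copied too, probably because the ingredient leaks. In both cases, a recipient is mistaken for a producer.

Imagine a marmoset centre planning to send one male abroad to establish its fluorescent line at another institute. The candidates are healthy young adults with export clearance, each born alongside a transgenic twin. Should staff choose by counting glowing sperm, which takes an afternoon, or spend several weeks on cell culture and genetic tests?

The quick option again assumes that whoever holds a product made it, which fails wherever products change hands. Marmoset twins swap blood stem cells in the womb. The twin's immune cells could thus correspond to the bright root cells or productive bubbles, and sperm to their neighbours. That handover is only a conjecture, but the risk is exporting an animal who cannot found the line.

Although observations are few, a non-carrier can have around a third of his sperm register as fluorescent, even with debris and dead cells excluded, while their DNA shows no transgene. Staff should take the slower route. They should grow skin fibroblasts, freeze and thaw them, and grow them for at least five more days to deplete the twin's blood cells. They should then test both fibroblasts and sperm by PCR, and ship a male who passes both tests.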